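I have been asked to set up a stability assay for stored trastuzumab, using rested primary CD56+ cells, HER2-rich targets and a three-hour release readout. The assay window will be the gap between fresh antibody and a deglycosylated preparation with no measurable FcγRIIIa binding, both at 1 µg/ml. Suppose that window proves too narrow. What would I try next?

The bottom of my scale depends on one small modification abolishing a function. Such changes often only reduce it, and a strong enough stimulus brings out the rest. I remember that a supposedly blind mutant of the light sensor AsLOV2 still switches under hours of blue light, probably through another reaction of its pigment.

My strong stimulus is a densely coated target meeting very sensitive effectors, where weak Fc contacts may act together. The floor would rise, and I might blame good donor cells for high background. More antibody would probably narrow the gap further, because the parent plateaus near 10 ng/ml.

I should treat the deglycosylated preparation as an antibody weakened roughly 200-fold, capable of about 40% of the parent's lysis at my dose. I will run both from 0.0001 to 1,000 ng/ml in tenfold steps, take effectors and targets without antibody as the floor, and compare stored with fresh material by within-donor EC50. The deglycosylated sample will count as negative only at doses where it sits on that floor.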